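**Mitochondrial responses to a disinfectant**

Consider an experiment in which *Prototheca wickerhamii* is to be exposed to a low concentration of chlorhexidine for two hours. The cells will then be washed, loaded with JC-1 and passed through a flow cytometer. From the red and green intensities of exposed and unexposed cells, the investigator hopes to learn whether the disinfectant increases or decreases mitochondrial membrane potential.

A potential-sensitive dye gives the direction of a change only if it responds correctly to a known depolarizer. This cannot be taken for granted in *P. wickerhamii*, where CCCP can shift JC-1 toward red, the direction ordinarily read as increased potential. The effect is unexplained and has been established for only one strain and protocol.

Begin by staining cells given vehicle or 5, 20 and 50 µM CCCP. Examine each color separately, using dye-free cells to judge background. If the ratio fails to fall, test the reagents on cells known to respond normally, since a second failure implicates the reagents or instrument. Thereafter, carry vehicle and CCCP through every run.

The conventional reading applies when CCCP clearly lowers the ratio and the exposed cells are intact and free of drug fluorescence. A rising, flat or missing control leaves the direction undetermined. Reading the scale backwards is no solution, as the signal may be unrelated to potential. In that event, present the shift alongside the control outcome, and conclude no more than that chlorhexidine possibly perturbs mitochondria in an unknown direction.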